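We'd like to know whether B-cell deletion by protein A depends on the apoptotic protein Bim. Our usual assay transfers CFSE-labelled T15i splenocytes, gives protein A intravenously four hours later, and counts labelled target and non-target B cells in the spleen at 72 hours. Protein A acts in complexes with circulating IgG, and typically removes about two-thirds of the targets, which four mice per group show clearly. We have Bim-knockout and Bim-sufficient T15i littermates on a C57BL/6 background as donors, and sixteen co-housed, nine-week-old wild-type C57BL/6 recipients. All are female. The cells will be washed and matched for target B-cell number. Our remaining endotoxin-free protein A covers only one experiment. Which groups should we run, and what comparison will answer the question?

Your donor cells are washed before transfer, so they bring almost no antibody with them. That matters because Bim-knockout mice can have raised immunoglobulin, but here both genotypes will depend on the recipients' IgG. Nine-week-old wild-type mice should have plenty, and co-housed animals should form protein A complexes similarly. Any antibody secreted by transferred cells in four hours should be trivial beside that pool.

The cells must then reach the spleen and persist. Rejection is unlikely to matter over 72 hours between females on the same background. Knockout cells may settle or survive better even without treatment, so matching the input isn't sufficient, and each genotype needs its own vehicle group. The labelled non-targets then correct for injection and recovery in each mouse.

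Once protein A binds, targets could die, divide, move elsewhere or lower their surface receptor. A few divisions should leave CFSE detectable, and your usual assay already gives a clear loss at this time point. Migration could contribute, but there is no particular reason to expect it to differ by genotype. Rescued cells with reduced receptor could, however, slip into your non-target gate and make protection look weaker.

I would run four groups of four, giving Bim-sufficient or Bim-knockout cells, each followed by vehicle or protein A. Calculate the labelled target to non-target ratio per mouse, and test whether protein A lowers it less for knockout cells, using the genotype by treatment interaction on log ratios. As one check, inspect absolute non-target counts to confirm that treatment hasn't shifted your denominator. If sufficient targets fall by the usual two-thirds while knockout targets are largely spared, deletion depends on Bim, whereas similar losses mean it isn't essential. I'm confident this is the right use of your remaining protein A and expect it to reveal strong dependence, although a modest partial rescue could remain unresolved with four mice per group.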